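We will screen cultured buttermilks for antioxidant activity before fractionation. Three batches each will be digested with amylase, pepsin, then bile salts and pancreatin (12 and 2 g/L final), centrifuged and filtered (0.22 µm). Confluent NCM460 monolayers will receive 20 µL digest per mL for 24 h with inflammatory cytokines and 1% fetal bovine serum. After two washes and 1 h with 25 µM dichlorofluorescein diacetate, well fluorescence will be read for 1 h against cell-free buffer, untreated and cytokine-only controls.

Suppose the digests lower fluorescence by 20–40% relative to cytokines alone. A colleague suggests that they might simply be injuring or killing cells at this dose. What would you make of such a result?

Consider what your cells actually meet. After fiftyfold dilution, they spend the day in 0.24 g/L bile salts, roughly 0.5 mM at most, and 40 µg/mL pancreatin, with little change in pH or osmolarity.

To explain your result by cell loss, about 20–40% of the monolayer would have to wash away or become too leaky to hold dye. Ordinary, largely conjugated bile generally needs millimolar concentrations to do that, although a preparation rich in free deoxycholate would leave much less margin. Only a fraction of the pancreatin is active protease, far below a passaging dose, and even 1% serum supplies some inhibitors. Confluent cells should therefore reach the washes attached and able to load dye. Those washes also remove most material that could quench fluorescence directly.

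I would read the decrease as a probable reduction in cellular oxidant activity, sufficient to justify fractionation, with killing an unlikely explanation at this dilution. Check which bile you have, and answer your colleague with a viability stain on the same wells after reading. Include a digest made with water, too, before assigning the activity specifically to buttermilk components.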